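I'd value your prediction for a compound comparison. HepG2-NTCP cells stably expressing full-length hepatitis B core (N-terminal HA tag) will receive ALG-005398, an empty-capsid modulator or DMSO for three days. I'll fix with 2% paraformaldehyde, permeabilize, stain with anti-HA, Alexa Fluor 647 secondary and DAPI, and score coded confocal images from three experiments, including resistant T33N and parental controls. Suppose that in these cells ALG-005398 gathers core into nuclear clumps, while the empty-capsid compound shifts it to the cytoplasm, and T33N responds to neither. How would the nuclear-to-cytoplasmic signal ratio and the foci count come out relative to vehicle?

I start with the tagged core in the living cell. The HA tag could shift its resting distribution, but every arm carries the same tag, and the drug responses are stipulated for these very cells. That limits extrapolation to untagged core without altering this comparison.

Next, core has to survive processing and be seen. Paraformaldehyde should retain both capsids and aggregates, although antibody may reach the interior of dense clumps poorly. To hide the foci, masking would have to be nearly complete, which is unlikely with surface tags available. It could more easily dampen the nuclear intensity, as could saturated pixels, so I would set exposure on the brightest clumps.

Cells burdened with aggregates might also die and wash away. Erasing the phenotype would require losing most responders by day three, whereas I would expect at most a modest underestimate, which DAPI counts would flag. Finally, clumping core that is already nuclear adds no nuclear protein, so I would measure background-subtracted signal over whole compartments, including the foci.

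I therefore expect ALG-005398 to give many more nuclear foci than vehicle and a higher nuclear-to-cytoplasmic ratio, though that rise may be small if core starts out mostly nuclear. The empty-capsid compound should lower the ratio and leave nuclear foci near the vehicle baseline. T33N should match its own vehicle on both measures with either compound. Parental cells should show only background, with no meaningful ratio.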